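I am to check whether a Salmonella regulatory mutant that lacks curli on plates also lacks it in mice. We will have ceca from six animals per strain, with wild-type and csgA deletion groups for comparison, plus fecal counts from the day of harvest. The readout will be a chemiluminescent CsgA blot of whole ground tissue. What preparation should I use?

The expected answer is an absence, and it will rest on extracting something from a packed residue. That is an uncomfortable pairing, since poor penetration produces absences of its own. I remember that clumped cellulose can outlast an acid treatment that dissolves fine powder, probably because its interior is slow to wet, and so its sugar content is underestimated.

My equivalent is curli within a tissue pellet. Whether or not debris is really what protects it, it can resist the one formic acid treatment that serves for cultures and never leave the well. I could declare the regulator essential in the gut when the mutant makes curli there after all.

I will therefore use three rounds, which release CsgA monomer and dimer from tissue. After boiling 50 mg in SDS buffer and washing the pellet, I will add 500 µL of 90% formic acid, freeze at −80°C for an hour and lyophilize for 24 hours, then repeat twice with fresh acid. The wells stay on for transfer, with the deletion group showing any background there. Before calling the mutant negative, I want bands from wild type, comparable bacterial counts, and further rounds on any sample with specific signal only in its well.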